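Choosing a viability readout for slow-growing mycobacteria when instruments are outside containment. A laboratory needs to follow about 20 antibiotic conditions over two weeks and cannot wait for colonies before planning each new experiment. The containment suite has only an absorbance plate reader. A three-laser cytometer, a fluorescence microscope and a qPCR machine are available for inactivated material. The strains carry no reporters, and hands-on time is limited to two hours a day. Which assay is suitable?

I would use calcein violet AM and Sytox green, staining inside containment and fixing for flow cytometry. Calcein loads well despite the waxy envelope, and both stains survive formaldehyde. This reports esterase activity and membrane damage within about a day, without reporters.

Sample on days 0, 2, 4, 7, 10 and 14, batching in 96-well format to fit the two hours. Titrate the dyes first, then stain at about OD 0.1 for an hour at 37°C, pellet, and resuspend in 4% formaldehyde. The fixation time must be validated and approved locally before samples leave containment, which takes weeks if no procedure exists. Include untreated, heat-killed, unstained and single-stained controls. Add counting beads, since percentages conceal lysis.

Draw the Sytox boundary around the dual-stained live cluster, since live cells carry some background. Expect about 90% or more calcein-only cells from exponentially growing M. tuberculosis after fixation, and confirm this for your strains and medium. Keep controls age-matched, because older cultures drift towards double-positive.

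Staining can lag behind killing, particularly with drugs that spare the envelope, so plate key conditions for later confirmation.

If you only need to rank growth inhibition, or are awaiting inactivation approval, use resazurin inside containment, read at 570 and 600 nm. It is cheap and easy, but cannot by itself separate stasis from killing. For following several logs of killing, 16S rRNA RT-qPCR is better, although extraction time would restrict it to selected samples. Ordinary DNA qPCR also counts dead cells, and microscopy is best reserved for checking clumps.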